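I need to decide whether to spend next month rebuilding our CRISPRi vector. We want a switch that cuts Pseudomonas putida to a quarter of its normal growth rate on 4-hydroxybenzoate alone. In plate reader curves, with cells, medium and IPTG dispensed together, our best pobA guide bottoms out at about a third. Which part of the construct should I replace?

Retest the present construct before replacing anything. Your curves may understate its strength, perhaps because poorly repressed cells gained ground during lag. Later dosing can give a minimum rate almost twofold lower, which would meet your goal, though that is not established for pobA. Beside wells treated as before, grow others into early exponential phase and then add the same dose, leaving over three doublings to dilute PobA. Compare minimum sliding-window slopes of ln(blank-corrected OD) against induced non-targeting wells at similar density. If both schedules miss your target, strengthen dCas9 expression.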